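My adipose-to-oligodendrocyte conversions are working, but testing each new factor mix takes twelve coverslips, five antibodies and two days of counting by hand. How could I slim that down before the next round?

I would screen in 96-well imaging plates with just myelin-associated glycoprotein (MAG) and a nuclear stain, count automatically, and save the full panel for the best two or three mixes. Assuming rat cells and Sox10-containing mixes, MAG appears unusually early in conversion, whereas Sox10 alone induces O4 in flat, unconverted cells, and the starting cells already have O1, CNPase and some MBP and MOG.

Coat black, clear-bottomed plates as you do your coverslips, and scale cells and virus by area, at about 0.32 square centimetres per well. Fill the outer wells with PBS to limit evaporation. Use three wells per mix, and include your current best mix, Sox10 alone and a vector-only control on every plate. Change only half the medium at each feed, as these cells lift easily.

Converted cells only start appearing at three to four weeks, so fix parallel plates at about four and six, in 4% paraformaldehyde for 10 minutes. Permeabilise gently if your MAG antibody needs it. Keep any supporting O4 stain in separate wells with an IgM-specific secondary, because detergent extracts the antigen. About 50 microlitres of antibody per well is plenty.

Tile whole wells at 10x with fixed exposures, since early colonies are sparse. In CellProfiler or QuPath, segment the nuclei and score the signal in a narrow ring around each, which is much easier than tracing processes. Set thresholds from the vector-only wells, then check that the positives have small bodies and branched processes. Report these cells per well as well as percentages, since toxicity and selective growth both skew the fraction.

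Before the next round, try the pipeline on MAG-stained coverslips counted by hand. If it agrees with you, and both controls are largely negative, you can stop most hand counting. This marker choice isn't widely validated, so establish it afresh for other species.

Without a motorised microscope, use eight-well chamber slides and the same analysis. O4 flow cytometry is useful for sorting, though it also collects unconverted cells and loses morphology. If you are testing many factors, dropping one at a time from your best mix saves most combinations. Confirm the winners in an independent cell preparation, including myelin protein zero and periaxin, since Schwann cells also express MAG.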